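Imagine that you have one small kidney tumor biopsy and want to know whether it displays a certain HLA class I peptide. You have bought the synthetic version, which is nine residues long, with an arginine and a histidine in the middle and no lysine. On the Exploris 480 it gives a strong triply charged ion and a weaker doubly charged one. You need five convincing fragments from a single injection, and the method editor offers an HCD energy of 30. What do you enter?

Begin by counting arginines, lysines and histidines, leaving out the N-terminal amine. We have two. For the doubly charged ion, each proton has a side chain to hold it, so start around 26 to 30. The triply charged ion is overcharged, and we think its leftover proton helps break the backbone. For that ion, guess 15 or 16.

Yes, that is half the default, and it can be ten units below the same peptide with one charge fewer. You will want to compromise at 22 because you need five fragments. Resist that urge. All five can be strong in the mid-teens, and pushing harder can break up the long ones. Surviving precursor is perfectly acceptable.

The size of the drop is not a law, so measure it. Infuse the standard and step each ion from 4 to 42 by twos, taking five scans per energy in random order. Average them and rank the sequence fragments of three residues or more. Plot the absolute intensity of number five, check that it falls on both sides, and enter the energy at the peak.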